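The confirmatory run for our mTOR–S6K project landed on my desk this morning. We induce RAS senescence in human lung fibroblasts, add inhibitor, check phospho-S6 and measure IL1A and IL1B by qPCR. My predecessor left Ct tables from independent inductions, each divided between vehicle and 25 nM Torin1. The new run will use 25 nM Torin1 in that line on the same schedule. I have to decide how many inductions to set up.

I should size the run directly from my predecessor's data with an ordinary paired power calculation. Borrowing an effect goes wrong when mTOR inhibition or S6K depletion stands in for an S6K inhibitor such as LY2584702. That drug can suppress phospho-S6 while lowering IL1A and IL1B only slightly, so it calls for a much smaller planning effect. Here, both runs use Torin1 at the same dose, in the same cells and with the same endpoints. I have no such reason to discount the estimate.

1. I will average the technical wells and calculate ΔCt as the cytokine Ct minus the reference Ct for every sample.

2. Within each old induction, I will subtract the vehicle ΔCt from the Torin1 ΔCt. For each gene, the mean of those differences is δ and their standard deviation is s.

3. I will calculate 9.5(s/δ)² + 3 pairs, which gives about 80% power at two-sided α = 0.025 for each gene. For illustration, a halving is one cycle, and with s = 0.5 it would require six pairs after rounding up. The gene needing more pairs will set the total.

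4. I will start that many independent inductions, plus a spare in case a culture is lost. Each will be divided between vehicle and Torin1, with dosing and harvest following the existing schedule.

5. I will confirm that Torin1 lowers both phospho-S6 and phospho-4EBP1, as an active mTOR kinase inhibitor should, and that the cells remain arrested.

6. I will run a paired t test on the ΔCt values for each gene. I will then convert the mean difference d and its 97.5% confidence limits into fractional reductions using 1 − 2^(−d).

The existing tables supply everything the calculation needs, so I can settle the number and thaw cells today.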